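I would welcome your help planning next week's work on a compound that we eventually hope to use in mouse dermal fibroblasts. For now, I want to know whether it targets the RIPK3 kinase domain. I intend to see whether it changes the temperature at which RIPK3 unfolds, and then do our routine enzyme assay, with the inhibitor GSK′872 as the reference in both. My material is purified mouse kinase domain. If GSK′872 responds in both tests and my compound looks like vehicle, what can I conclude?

Most people would begin by melting the protein with and without compound, and that is the right start here.

An unchanged RIPK3 melting curve is deceptive when it comes from western blots of heated, unstimulated mouse dermal fibroblasts or human U937 cells. In those cells, GSK′872 itself yields no detectable shift. Your sample is the purified kinase domain, which GSK′872 does shift, so you can run your plan and read it normally.

1. Prepare 25 µl reactions, each containing 10 µg of the mouse protein and SYPRO Orange. This dye fluoresces more strongly as unfolding exposes the protein's hydrophobic interior.

2. Add your compound at 30 µM, 10 µM and onward in threefold dilutions. Give separate wells vehicle or 30 µM GSK′872, and match the solvent across the plate.

3. Record fluorescence while raising the temperature from 25 to 80 °C at 1 °C per minute.

4. Take the steepest point of each rising curve as its melting temperature. Subtract the vehicle value to obtain the shift, and see whether it grows with concentration.

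5. Run your enzyme assay. With ADP-Glo, which measures the ADP that a kinase produces, suitable conditions are 10 nM mouse RIPK3 and 10 µM ATP for four hours. Let vehicle define no inhibition and 1 µM GSK′872 define full inhibition.

6. Calculate percent inhibition as 100 × (vehicle signal − compound signal) / (vehicle signal − GSK′872 signal).

A compound that both shifts and inhibits the protein is acting on the kinase domain outside cells, which is the question you have set. In the outcome you describe, the reference would show that both assays can respond, so your negatives would carry weight. Go ahead, and if that is what you see, report that the compound probably does not target the RIPK3 kinase domain.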